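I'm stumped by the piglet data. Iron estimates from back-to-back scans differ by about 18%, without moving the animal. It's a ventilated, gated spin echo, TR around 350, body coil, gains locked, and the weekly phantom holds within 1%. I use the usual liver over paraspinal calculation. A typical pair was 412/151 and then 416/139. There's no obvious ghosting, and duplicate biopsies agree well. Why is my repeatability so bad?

The trouble is in your muscle reference. In that pair, liver moved 1% while muscle fell 8%, taking the ratio from 2.73 to 2.99. Your calibration presumably stretches that 10% into 18%.

Try liver signal alone. Your stable setup leaves little drift to cancel, so dividing by muscle can mostly add scatter, especially at short TR and iron below roughly 35 mg/g dry weight. Refit your existing data as ln(biopsy iron) = a + b × mean liver signal. Compare repeatability and biopsy agreement, leaving out one piglet at a time, and keep the ratio only if it lowers error. Keep running the phantom, as raw signal needs unchanged gain and scaling.

As for the muscle, you are probably sampling a small, dim region, as piglet paraspinals are thin and the body coil is noisy. Fat pixels in redrawn ROIs or faint respiratory ghosting could also do it. Gating can vary the effective TR too, but that should also move the liver.

To separate these, copy identical, generous ROIs onto both scans, covering both sides over several slices and avoiding fat. If the difference collapses, it was noise or placement. Otherwise, subtract the images and narrow the window. Bands along the phase direction mean ghosting, so swap that direction or add an anterior saturation band. A uniform muscle shift suggests checking the trigger intervals.

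If scatter persists, use a head or knee coil if the piglet fits, with two to four averages. You could also use a doped water tube beside the animal or switch to R2 mapping. Changing the scanner, coil, reference or method means rechecking your calibration against biopsies.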